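A detector can't tell intended light from other light in the same band. I've been reading about spores that lack dipicolinic acid yet seem full of it, because something unidentified absorbs at the ultraviolet wavelength used to assay it. A buffer blank misses this entirely.

Then there are tumour probes meant to stay dark until an enzyme activates them. Left unwashed on tissue, the intact probe glows enough to make healthy regions look active. Both assays rely on something being silent when it isn't.

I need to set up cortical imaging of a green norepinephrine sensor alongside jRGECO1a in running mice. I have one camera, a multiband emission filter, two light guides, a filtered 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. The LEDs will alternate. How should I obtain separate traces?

My supposedly silent component is the green sensor during red frames. Like the intact probe, it will be counted if it glows, and as with the spores, buffer won't expose it. I'd get diluted calcium responses and possibly exaggerated correlation.

It can glow, because this kind of 565-nm LED has a side peak around 425 nm that can get through the bandpass. Unlike those backgrounds, mine is preventable. I'll add a 450-nm longpass to that excitation path, checking a green-only specimen for a drop beyond ordinary transmission loss. Only then will I calibrate both directions with purified proteins. If red-into-green contamination matters, I'll use its ratio C to calculate F470 − C × F565 before ΔF/F.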